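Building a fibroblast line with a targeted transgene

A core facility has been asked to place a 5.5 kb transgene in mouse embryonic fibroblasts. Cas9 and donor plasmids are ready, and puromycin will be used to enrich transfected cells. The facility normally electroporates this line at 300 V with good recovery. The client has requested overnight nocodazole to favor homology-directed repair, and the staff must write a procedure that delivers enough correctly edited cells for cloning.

The essential adjustment is a gentler pulse. Fibroblasts held overnight in nocodazole tolerate electroporation poorly, and the routine 300 V can destroy most of the culture.

1. Add 0.7 µg/ml nocodazole 15 hours before harvest. Extending the arrest lowers survival, while shortening it can impair recovery after selection.
2. Resuspend about two million cells in 250 µl Opti-MEM with 20 µg plasmid. Use ethanol-washed DNA near 2 µg/µl, since clean, concentrated preparations help cells survive large plasmids.
3. In a 4 mm cuvette, deliver two 10 ms square pulses, 10 seconds apart, starting at 250 V. Voltage divided by gap gives 625 V/cm, at which most cells should live.
4. Calibrate arrested cells at roughly 75%, 85% and 100% of the routine voltage. The next day, calculate survival as live pulsed cells divided by live cells in an equally seeded, equally treated, unpulsed control. Adopt the setting that yields the most live transfected cells.

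Even well-tuned pretreatment improves knock-in only slightly. Delivering the drug during the pulse can instead raise apparent knock-in around fourfold, so offer the client this alternative.

1. Prepare untreated cells and DNA as above, including 7 µl of 2.5 mg/ml nocodazole in the 250 µl total. The resulting 70 µg/ml is intentionally 100 times the culture dose, because 40 µg/ml or less is unlikely to help.
2. Prepare a control cuvette with the same DMSO content, about 3%.
3. Apply the routine program, plate into drug-free medium, and change it after 15–18 hours.

For either route, enrich with puromycin and score editing after about ten days. Amplify and sequence both junctions, because resistance can persist without targeted insertion.

These settings derive from one reporter line, scored mainly by fluorescence loss, and results differ among laboratories. They are unvalidated for endogenous loci, other cell types and Cas9 ribonucleoproteins, so complete the controlled pilot before committing the whole culture.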